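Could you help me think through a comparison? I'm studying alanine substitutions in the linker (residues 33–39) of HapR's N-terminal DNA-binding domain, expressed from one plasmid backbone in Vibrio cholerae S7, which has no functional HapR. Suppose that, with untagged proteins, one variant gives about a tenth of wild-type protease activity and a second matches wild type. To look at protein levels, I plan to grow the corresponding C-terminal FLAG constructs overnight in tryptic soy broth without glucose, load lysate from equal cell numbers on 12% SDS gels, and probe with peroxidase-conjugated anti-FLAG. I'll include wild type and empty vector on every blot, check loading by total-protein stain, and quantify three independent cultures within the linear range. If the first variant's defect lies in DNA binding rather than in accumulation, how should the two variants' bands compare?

I'm comparing tagged proteins to explain the activity of untagged ones, so I first wonder whether FLAG changes HapR. It might affect activity somewhat, but the blot measures abundance, and every construct carries the same epitope, read after denaturation. To mislead me, the tag would have to selectively rescue an unstable variant by severalfold. That seems unlikely with the tag at the opposite end of the protein from residues 33–39.

I also ask whether losing DNA binding could itself change expression. HapR represses its own promoter, so if the inserts retain that control region, the defective variant could accumulate somewhat more. With a vector promoter, that feedback is absent. Either way, it would not produce the faint band expected from poor accumulation, and the total-protein stain covers differences in material recovered per cell.

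I therefore expect the two variants to give bands of similar intensity, comparable to wild type, at roughly 25 kDa, with nothing there in the empty-vector lane. The first should certainly not fall to a tenth of the second. That result would argue against an accumulation defect and fit impaired DNA binding, which a gel shift with hapA promoter DNA could establish directly.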